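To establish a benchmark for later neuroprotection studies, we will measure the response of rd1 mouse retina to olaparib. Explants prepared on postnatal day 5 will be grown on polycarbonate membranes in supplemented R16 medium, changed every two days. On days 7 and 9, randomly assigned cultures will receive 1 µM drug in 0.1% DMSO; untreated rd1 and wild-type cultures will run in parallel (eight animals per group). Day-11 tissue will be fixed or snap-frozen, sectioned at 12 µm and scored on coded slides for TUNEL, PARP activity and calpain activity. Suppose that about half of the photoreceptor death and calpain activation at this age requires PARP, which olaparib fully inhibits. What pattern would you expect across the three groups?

I picture an rd1 rod settling in culture for two days, then meeting olaparib on day 7 as its cGMP builds. The drug enters readily and is renewed on day 9, so it is present as degeneration gathers pace. On day 11, many rods are still there and actively dying, which makes this a suitable moment to count.

That rod also experiences 0.1% DMSO, which the untreated cultures lack. Could the solvent explain the difference? It would have to shift death or enzyme activity by tens of percent, and this concentration is ordinarily well tolerated by explants. I would expect a small effect at most.

After freezing, some olaparib could wash out during the PARP assay and let the enzyme resume. However, it binds tightly, and rods spared from degeneration should have little activation to reveal, so I would expect at most some residual signal.

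I therefore expect untreated rd1 to score highest on all three measures and wild type lowest, with a little developmental death. Olaparib should bring PARP-positive counts near wild-type levels, while TUNEL-positive and calpain-positive photoreceptors fall to roughly half the untreated rd1 values, remaining above wild type.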